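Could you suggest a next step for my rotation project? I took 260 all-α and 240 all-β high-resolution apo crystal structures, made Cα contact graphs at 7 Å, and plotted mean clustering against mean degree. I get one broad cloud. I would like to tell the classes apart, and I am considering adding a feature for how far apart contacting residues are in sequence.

Adding richer features is the usual response, but it leaves the main cause of your cloud untouched: 7 Å admits triangles in both kinds of fold. Keep your two averages and vary that threshold first.

Replot from 5.0 to 8.5 Å, trying every tenth of an ångström below 6. Expect two groups around 5.5 Å, where helical turns still supply triangles and sheets supply few. Don't simply go as tight as possible, since 5.0 Å strips away that signal. Pick the threshold by logistic regression on training proteins, then confirm it on unseen families.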